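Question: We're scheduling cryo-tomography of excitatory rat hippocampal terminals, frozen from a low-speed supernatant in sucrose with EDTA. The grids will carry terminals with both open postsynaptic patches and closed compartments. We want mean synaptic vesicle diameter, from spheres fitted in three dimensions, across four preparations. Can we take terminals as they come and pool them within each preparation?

Best answer: Off-center slices would make vesicles look small, but your three-dimensional fits avoid that.

Pooling differently damaged objects is risky when the damage alters the measured quantity, because the average then follows the mixture. Your two classes can differ in just that way for cleft width: about 40 nm with an open patch, versus 32 nm when sealed and 31 nm in intact synapses.

Your open terminals may well have those widened clefts. But you are measuring vesicles inside the bouton, and the distance across the cleft never enters the fit. Vesicles average about 43 nm in either class, so changing the proportions won't move your answer.

Book the sessions as planned, take suitable terminals as they come, and report one pooled mean per preparation.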